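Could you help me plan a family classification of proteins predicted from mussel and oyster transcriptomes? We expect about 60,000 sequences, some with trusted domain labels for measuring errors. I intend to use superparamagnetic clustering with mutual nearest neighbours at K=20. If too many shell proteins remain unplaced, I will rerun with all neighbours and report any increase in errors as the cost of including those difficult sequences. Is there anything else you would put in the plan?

That report could blame shell proteins for mistakes made elsewhere. With PDB sequences and SCOP labels, the same rerun puts most of its additional errors among sequences clustered already, and newcomers are about 90% correct. Molluscs may behave differently, so score shared, gained and lost sequences separately before assigning blame.

For coverage, I would start with a staged run, which improves on fixed K=20 for PDB and SwissProt. Keep pairs with E ≤ 0.1, using d = −1/log10(E). At K=2, sweep temperatures from 0.0001 to 2 by 0.01, using 20 spin states, 200 warm-started iterations each time and links where spin correlation exceeds 0.5. Take the clusters that melt without dividing into at least two groups of three or more. Lock their assignments and substitute for each its member with the least total distance to the others. Recluster those substitutes plus everything unplaced at K=6, and likewise at 20, 64 and all neighbours.

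Check coverage and errors on your trusted labels against K=20, and make the staged run your working classification.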